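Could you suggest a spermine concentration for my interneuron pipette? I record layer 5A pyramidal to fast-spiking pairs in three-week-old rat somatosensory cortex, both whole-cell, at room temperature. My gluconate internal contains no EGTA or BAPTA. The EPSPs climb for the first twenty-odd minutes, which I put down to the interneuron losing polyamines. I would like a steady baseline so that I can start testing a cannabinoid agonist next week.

Spermine in the interneuron is unlikely to help. At this synapse, dialysing the pyramidal cell appears to increase release even without chelators, bringing EPSPs to almost twice their starting size. Explanations transfer poorly between connections, and the layer 2/3 equivalent stays steady under the same conditions.

Start with your existing traces. Falling failures and a falling paired-pulse ratio would suggest increased release, though neither proves it.

The most informative test is to swap partners. Keep an interneuron for 45 minutes or more, then break into a fresh connected pyramidal cell. On other pairs, keep the pyramidal cell and swap the interneuron. I expect only the fresh pyramidal cell to restart the climb, but the evidence is slim, so try both.

If that holds, start a timer at pyramidal break-in. After 30 minutes, collect 50–100 sweeps, confirm that they are flat, and add your agonist. Starting sooner could mask inhibition. Drop recordings whose access resistance shifts by more than 15%, and report the earliest responses separately, as they probably better represent the intact synapse.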